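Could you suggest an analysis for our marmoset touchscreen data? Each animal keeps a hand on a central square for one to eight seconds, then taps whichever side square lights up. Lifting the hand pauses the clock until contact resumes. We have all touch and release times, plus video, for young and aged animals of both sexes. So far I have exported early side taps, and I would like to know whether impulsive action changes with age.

Export the central-square timestamps too. Early side taps capture only responses carried to completion. Cancelled ones can be several times more frequent and may reveal an age difference that taps miss.

1. Label a pre-cue lift followed by a quick return, with no side tap, as a premature initiation. Label an early side tap as a false alarm. Treat both as primary outcomes.
2. With ages concealed, choose duration limits for contact dropouts and disengagement. Use the video to avoid filtering out real lifts.
3. Calculate each animal's events per trial, counting repeats and omitting correction trials.
4. Plot both rates against scheduled hold. Using a short/long boundary chosen beforehand, test age, hold length and their interaction, accounting for sex and repeated measures. Pooling could bury a difference confined to long waits.
5. Check extreme animals, completed trials and mean reaction times, since older marmosets may move differently.

Report both results. Support for this scoring comes from rats on unpenalized holds, so watch whether your animals' lifts resemble aborted reaches. Excluding general restlessness would take a separate activity measure.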